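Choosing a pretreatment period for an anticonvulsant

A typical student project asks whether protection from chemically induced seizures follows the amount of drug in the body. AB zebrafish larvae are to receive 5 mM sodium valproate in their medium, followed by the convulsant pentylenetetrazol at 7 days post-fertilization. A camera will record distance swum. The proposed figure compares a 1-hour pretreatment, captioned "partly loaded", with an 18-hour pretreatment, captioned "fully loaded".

These captions assume that the drug accumulates toward a plateau. In AB larvae at 6–7 days, a 5 mM valproate bath instead produces a rise over the first hour, to a few percent of the external concentration, and a level roughly two-thirds lower by 18 hours. Findings are not uniform across laboratories, so establish the order locally, as follows.

First, begin the long soak 17 hours before the short one, so that all larvae finish at the same age. Keep them at 28.5 °C in darkness, alongside solvent controls.

Second, harvest three pools of six larvae from each soak. Rinse for 15 seconds in 1% bovine serum albumin, then wash thoroughly, treating every pool alike. Process additional larvae after only a momentary dip in the drug. This control matters because the bath is so much more concentrated than the tissue that a little adhering liquid can distort the result.

Third, quantify valproate by liquid chromatography–tandem mass spectrometry, using calibrators made in larval extract. Record the final concentration and pH of each bath and the condition of the animals.

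Fourth, assay seizure-like movement in siblings after both pretreatments. Valproate reduces it at either time, so protection alone does not reveal which group contains more. Include valproate without convulsant, because overnight treatment also suppresses normal swimming.

Fifth, examine the controls. A substantial signal in dipped larvae calls for better washing and another run. If the bath has drifted or the larvae are unwell, buffer or renew the medium, or reduce the dose, and repeat.

Finally, caption each group with its duration and measured level. Where levels hold or rise, the overnight soak can stay in routine use. Where they fall, choose the 1-hour soak for the higher level at testing.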